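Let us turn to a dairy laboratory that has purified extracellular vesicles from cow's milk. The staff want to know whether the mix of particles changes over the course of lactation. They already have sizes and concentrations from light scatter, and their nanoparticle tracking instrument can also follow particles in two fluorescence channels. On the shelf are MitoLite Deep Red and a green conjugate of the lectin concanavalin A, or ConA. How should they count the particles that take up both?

Stain with MitoLite first, bring in ConA later, and judge each channel against that dye used alone. You might expect a mitochondrial dye and a sugar-binding protein to ignore each other. Yet when they arrive together, MitoLite-positive particles can all but vanish, and you would wrongly conclude that the labels hardly overlap. Blocked access and quenching are possible explanations, but neither is proven.

At the bench, begin by titrating each dye separately, staying below saturation at a level where dye in buffer shows no particles. Take 10 µL of vesicles in PBS, at around 1 × 10¹⁰ per mL, and add 1 µL of MitoLite working solution. Leave it at room temperature, away from light. An hour is a sensible guess. Without washing, add 1 µL of ConA. At about the two-hour mark, bring the volume to 1 mL with PBS and record scatter and both colors.

How do you know it worked? The evidence for this approach is narrow, so test it on your milk before starting the series. Divide one preparation five ways: no dye, MitoLite only, ConA only, both at once, and both in sequence. Keep volumes, concentrations and each dye's exposure as alike as possible. Divide fluorescent concentration by scatter concentration to get a positive fraction. Then divide the dual-stained fraction by the single-stained one. That ratio is retention, and you need it for both colors. Even in sequence, you may lose up to a third of the MitoLite positives. If you lose more than replicate variation explains, wait longer before ConA or use less of it.

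Look also for larger, fewer particles than in the undyed tube, which suggests clumping. Give one aliquot 0.5% NP-40 for 30 minutes before dilution, and expect membrane-dependent overlap to disappear. ConA signal often persists, and by itself proves neither a vesicle nor endoplasmic reticulum origin. Finally, quote double positives as a share of each color separately, since those totals can differ severalfold.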